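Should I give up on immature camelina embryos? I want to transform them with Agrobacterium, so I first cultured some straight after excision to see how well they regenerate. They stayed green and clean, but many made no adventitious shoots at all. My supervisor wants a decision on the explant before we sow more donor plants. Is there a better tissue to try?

The usual approach is to test regeneration without bacteria and assume that infection will lower it, but that can make you reject a usable explant. In these embryos, inoculation alone does little, while inoculation after pricking can more than double the yield from pricking alone. Untouched embryos like yours could understate it about fivefold. Test the combination before switching.

1. Excise mid-walking-stick embryos, 1.2–1.6 mm long, at 12–14 days after pollination. Pre-culture them for three days.
2. Set up five groups: untreated, inoculated only, pricked only, pricked and inoculated, and pricked and mock-inoculated. Give each at least three dishes of 20. If embryos are scarce, pricked and inoculated comes first.
3. For the pricked groups, pierce the hypocotyl three to five times with a 0.3 mm needle just before inoculation.
4. Inoculate by immersion in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone, leaving out the bacteria for the mock. Apply a 450 mbar vacuum for three minutes, release it slowly, wait twelve minutes, and blot.
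5. Co-cultivate in darkness for 48 hours at 21°C.
6. Allow four weeks on shoot initiation medium, two on elongation medium and four on rooting medium. All groups get 150 mg/L Timentin and no hygromycin.
7. Calculate adventitious shoots per starting embryo, treating dishes as replicates. See whether inoculation adds more in pricked embryos than in intact ones.

Judge the explant on the pricked and inoculated group, and multiply its yield by your embryo number to plan supplies. Recount during elongation before pouring rooting medium.

Support for this stimulation is limited, and your line may behave differently. It might also come from the media and handling, which the mock will help you check. Estimate transgenic yield separately under selection, and screen every plant by PCR, because most survivors may be negative.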